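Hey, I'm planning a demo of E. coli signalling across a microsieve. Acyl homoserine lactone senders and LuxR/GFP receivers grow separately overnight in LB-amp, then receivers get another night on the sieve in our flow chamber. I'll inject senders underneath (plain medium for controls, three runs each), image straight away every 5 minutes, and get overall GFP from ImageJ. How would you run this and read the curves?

An overnight sender culture already contains plenty of acyl homoserine lactone, and a molecule that small diffuses across a thin sieve quickly. Most of the delay will come from the receivers making and maturing GFP, which may be sluggish after a night in the chamber. I'd keep them supplied with fresh LB-amp beforehand, then stop the flow at injection so the signal isn't washed away. Use the same field size, illumination and exposure throughout, with enough headroom to avoid saturation.

Receivers do make a little GFP without induction, so could growth alone pass for a response in total fluorescence? It would have to be much greater with senders than with plain medium. Both sets start with receivers grown the same way, and fresh medium should support at least as much growth as a spent sender culture. Your controls therefore capture that drift, while LuxR induction typically raises output per cell by roughly tenfold or more.

In ImageJ, measure a fixed region, subtract the camera background, and divide each run by its first frame. Plot all six curves with the two group means, and keep imaging for about four hours. Expect the controls to stay flat or creep upwards, and the sender runs to pull clearly away after roughly 30 to 90 minutes, then keep climbing before they level off. That rise above the controls is your receivers responding to the senders' signal.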